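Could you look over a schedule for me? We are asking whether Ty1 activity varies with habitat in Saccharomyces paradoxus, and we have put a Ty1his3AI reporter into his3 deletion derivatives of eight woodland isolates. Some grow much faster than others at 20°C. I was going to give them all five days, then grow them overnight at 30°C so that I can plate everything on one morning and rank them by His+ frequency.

Plate each isolate directly from mid-exponential growth after the same number of doublings, and drop the overnight step. His+ frequency decays as cells regrow, and stationary phase can depress apparent rates about sixfold, so your ranking could reflect unequal losses.

Start independent 20°C cultures at 5,000 cells/mL and aim for 10⁷, provided all eight are still exponential there. Allow each its lag plus eleven doubling times, confirm the density, and spread on histidine-free and rich agar immediately. The size of the bias in your isolates is unknown, so verify the ranking at a second density.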